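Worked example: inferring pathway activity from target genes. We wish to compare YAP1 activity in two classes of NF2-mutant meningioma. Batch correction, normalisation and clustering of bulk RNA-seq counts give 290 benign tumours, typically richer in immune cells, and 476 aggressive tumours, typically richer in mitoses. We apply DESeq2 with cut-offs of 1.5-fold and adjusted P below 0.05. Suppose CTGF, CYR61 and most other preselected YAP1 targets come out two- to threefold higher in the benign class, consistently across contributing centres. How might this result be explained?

CTGF and CYR61 are direct targets of YAP1 acting with TEAD, so their rise alongside most of a preselected target set points to greater pathway activity. Agreement across centres makes a batch artefact unlikely.

Bulk RNA also includes non-tumour cells, so could the extra immune cells in benign tumours be supplying these transcripts? They would have to express the targets more strongly than the tumour cells do. Macrophages and lymphocytes generally express little YAP1, CTGF or CYR61, whereas NF2-deficient meningioma cells have lost a major restraint on this pathway. Additional immune RNA should therefore dilute the signal in the benign class. That runs opposite to the observed difference and would, if anything, make two- to threefold an underestimate.

The greater proliferation of aggressive tumours is no contradiction, since additional changes, such as CDKN2A/B loss, can drive division without high YAP1 output.

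The best explanation is that **YAP1 transcriptional activity is higher in benign NF2-mutant meningiomas and comparatively reduced in aggressive ones**, even though both classes carry NF2 mutations.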